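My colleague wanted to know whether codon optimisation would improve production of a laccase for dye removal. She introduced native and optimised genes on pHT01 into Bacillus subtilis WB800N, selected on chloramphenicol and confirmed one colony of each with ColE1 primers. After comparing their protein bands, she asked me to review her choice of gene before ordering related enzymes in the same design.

Repeat the comparison in a clean host such as KO7, or first demonstrate free plasmid in both clones. WB800N carries chromosomal pBR322-derived DNA containing the ColE1 origin, bla, partial tetA and neo-disrupted cat. It should pass her PCR untransformed, and recombination there can confer resistance without free plasmid. An apparent codon effect could therefore reflect gene dosage.

Miniprep both clones and the parent after lysozyme treatment (1 mg/mL, 30 minutes, 37 °C). Run uncut and digested DNA against the original constructs. Compare only clones showing free plasmid and all predicted fragments, both absent from the parent.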